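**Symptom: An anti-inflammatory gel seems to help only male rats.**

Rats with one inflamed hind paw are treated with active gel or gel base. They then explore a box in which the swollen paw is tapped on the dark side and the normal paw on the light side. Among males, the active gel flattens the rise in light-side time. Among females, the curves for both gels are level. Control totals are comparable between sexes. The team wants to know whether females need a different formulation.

The telling detail is the level curve in females given gel base. These controls show no developing avoidance, so even a perfect gel would have none to remove. Comparable totals hide this because they blend starting preference with learning.

**Check:** Express light-side time as a percentage for each five-minute block, and take last minus first for every rat. For each sex's base-only group, inspect the mean change, its confidence interval and how many animals go up. A working test shows an overall liking for the dark with steady movement away from it.

**Report:** If females miss that standard, display their data as inconclusive and keep them separate from males. If males meet it, estimate their active-versus-base difference in change with an interval.

**Remedy:** Hold off on reformulating. Measure withdrawal thresholds, which may still show relief in females. Then pilot firmer or more frequent taps, or advance training in each compartment, including sham and unstimulated animals. Sex-dependent failure is only thinly documented, in mice, so the pilot must establish what works for your rats.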